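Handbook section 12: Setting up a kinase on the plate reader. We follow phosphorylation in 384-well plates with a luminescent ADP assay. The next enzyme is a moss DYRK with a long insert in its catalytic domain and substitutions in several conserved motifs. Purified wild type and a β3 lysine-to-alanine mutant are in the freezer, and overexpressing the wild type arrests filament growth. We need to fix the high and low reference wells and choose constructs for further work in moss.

Assign the low reference only after assaying several mutants. The lysine substitution silences most kinases, but a divergent DYRK can keep about half its activity. Calling that zero would discard half the assay window.

1. Build the alternatives now, so that one leaky mutant cannot stall the project. Add an activation-loop tyrosine-to-phenylalanine mutant, substitutions at atypical activation-loop residues and, on general grounds, a catalytic-aspartate mutant.

2. Include changes that restore consensus residues, for example in the magnesium-binding motif. A divergent enzyme may depend on its unusual residue, so the canonical one can sharply reduce activity.

3. Screen generic substrates with wild type, then run a time course. Choose linear conditions, because a plateau makes unequal enzymes look alike.

4. Run equal amounts of all proteins on one plate beside a mock purification, which estimates background ATP consumption. Use one unsaturated gain setting and a shared linear axis. Replicate enough to resolve a twofold difference, since the lysine mutant could fall anywhere from background to half of wild type or more.

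5. Calculate percentage activity as 100 × (mutant − mock) / (wild type − mock). Choose a soluble, stable mutant near background as the low reference. This choice matters most. Low readings from other mutants also argue against shared contamination as the source of any lysine-mutant signal.

6. Tabulate activity, expression and moss phenotype together. A half-active mutant can be strongly dominant negative while much less active ones have no effect, so phenotype cannot select the control.

7. Measure transgene and total transcript, plus protein where possible, because the transgene may lower endogenous expression. Check viability in arrested lines, because toxicity can mimic kinase action.

8. Recheck residual activity on a native substrate when available. Evidence for this tolerance is limited to one kinase on a generic substrate, and its frequency is unknown. Conventional kinases should still be expected to read near background without the lysine.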